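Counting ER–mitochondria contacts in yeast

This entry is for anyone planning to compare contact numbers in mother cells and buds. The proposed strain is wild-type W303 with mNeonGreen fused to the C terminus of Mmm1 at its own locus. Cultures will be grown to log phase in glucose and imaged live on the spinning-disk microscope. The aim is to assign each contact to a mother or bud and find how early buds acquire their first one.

Scoring every spot could credit a bud with a contact it does not have. Mmm1 is part of the ER–mitochondria tether ERMES, but roughly one in four W303 cells carrying a C-terminal Mmm1 fusion has foci that are off mitochondria and lack detectable partner subunits. This happens with different tags, even at the native locus.

1. For new work, tag Mdm12 or Mdm34 at the C terminus at the native locus, and include a mitochondrial marker. These subunits give counts similar to Mmm1 without an obvious growth cost. In log-phase, wild-type W303, Mdm12 foci stay on mitochondria with their partners and can be scored as ERMES sites.
2. If you are continuing with Mmm1, examine it in every condition. Normal growth, average counts and overall colocalization are no substitute, because all three can coexist with stray foci.
3. Add a matrix marker that clearly labels small mitochondria. A faint fragment in a bud would otherwise make a real contact look stray.
4. Image about 100 live cells from top to bottom in 0.2–0.3 µm steps, so that mitochondria above and below each focus are captured.
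5. Inspect individual slices, since projection can superimpose objects at different depths. Accept foci adjacent to the matrix signal, since ERMES sits on the organelle's surface.
6. Keep Mmm1 for any condition with essentially no strays. Otherwise, change to Mdm12 or Mdm34 and repeat the inspection, as neither has been shown to be entirely free of them.
7. If strays occur and Mmm1 is indispensable, first try counting only foci on mitochondria, preferably confirmed by a second tagged subunit. That could remove dim real contacts, so report the fractions of foci excluded and cells affected.

For a new mother–bud comparison, start with Mdm12-mNeonGreen and a red matrix marker.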